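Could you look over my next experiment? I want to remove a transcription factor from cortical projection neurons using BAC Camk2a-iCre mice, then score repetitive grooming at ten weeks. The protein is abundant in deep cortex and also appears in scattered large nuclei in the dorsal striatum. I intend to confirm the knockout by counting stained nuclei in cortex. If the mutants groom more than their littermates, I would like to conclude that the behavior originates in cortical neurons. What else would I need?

You need to identify those large striatal nuclei, because they may belong to cholinergic interneurons. Your driver recombines in about 80% of that population, and in rostral dorsal striatum it has done so by four to five weeks. Counting only cortex would confirm the deletion you intended while missing a second one that could affect grooming.

Start with matched striatal sections from knockouts and Cre-negative littermates, and stain them for both your factor and choline acetyltransferase (ChAT). This is the step that matters most.

In the controls, measure f, the fraction of factor-positive cells that are cholinergic. In a cross of the driver to a Cre reporter, measure r, the fraction of ChAT-positive cells that are labeled. Provided other expressing cells are spared and the old protein has cleared, about 1 − f × r of the positive striatal nuclei should remain. If f were 0.9 and r were 0.8, that would be 0.28. Take this as a rough guide, since your locus may recombine more or less readily than the reporter.

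Next, count factor-positive cells and ChAT-positive cells separately per square millimeter in both genotypes. If the factor disappears while ChAT density holds, the interneurons are alive and have lost the gene.

In that event, you have two candidate sources for the behavior. The first things to try are viral Cre in cortex or a ChAT-Cre cross. ChAT-Cre also reaches cholinergic neurons elsewhere, including over 90% of those in the basal forebrain, so stain those for your factor. If they express it, you will need a striatum-restricted deletion or local rescue to implicate the striatal cells.

Add the double stain to your first cohort. If it shows loss from the interneurons, report them as possible contributors and do the cortical viral deletion before calling the grooming cortical.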